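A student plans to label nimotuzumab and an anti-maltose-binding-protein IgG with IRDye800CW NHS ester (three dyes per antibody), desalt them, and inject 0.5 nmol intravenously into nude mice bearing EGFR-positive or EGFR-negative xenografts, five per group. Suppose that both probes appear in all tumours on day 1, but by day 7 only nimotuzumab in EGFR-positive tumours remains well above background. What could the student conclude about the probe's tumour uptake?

A dose of 0.5 nmol is about 75 µg of IgG, giving roughly 250 nM in 2 mL of blood. Antibodies enter tumours over hours to days and circulate for days, so leaky vessels, poor drainage and blood content explain why both probes appear everywhere on day 1.

Receptor saturation could obscure specificity. As a rough estimate, a 0.2 g tumour with 20 million cells and a million receptors per cell holds about 30 pmol of EGFR. Uptake of 10–20% of the dose per gram delivers 10–20 pmol. Occupancy may therefore be appreciable, limiting any proportionality between brightness and receptor number, but this cannot create selective retention.

Faster clearance of the control IgG could exaggerate the difference between probes. However, nimotuzumab also fades from EGFR-negative tumours, while the control fades from positive ones. Neither clearance nor tumour leakiness alone explains both comparisons. Residual free dye largely clears within hours to a day and would affect both preparations.

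The dye can also outlast its antibody, because internalised IgG is degraded over hours to days while charged dye fragments remain in cells. Some day 7 signal may therefore record earlier uptake, but that uptake still depended on EGFR.

The student can conclude that early accumulation includes a large nonspecific component, whereas persistent signal reflects EGFR-specific binding and retention of labelled nimotuzumab. Day 7 discriminates the target much better than day 1, although its fluorescence does not directly measure intact antibody or receptor density.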